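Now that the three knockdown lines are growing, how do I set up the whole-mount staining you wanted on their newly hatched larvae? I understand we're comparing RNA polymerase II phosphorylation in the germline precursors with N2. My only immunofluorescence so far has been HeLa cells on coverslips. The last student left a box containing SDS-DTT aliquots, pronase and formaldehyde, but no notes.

Use freeze-cracking and leave the box for now, since digesting live larvae could disturb phosphorylation.

1. Collect all four strains within the same short hatch window without food, because feeding activates germline transcription.
2. Gently flatten washed larvae under a coverslip on poly-L-lysine slides and freeze on dry ice for 10 minutes.
3. Flick off the coverslip, then fix in -20°C methanol for two minutes and fresh 2% formaldehyde for 10.
4. Wash in TBS-Tween and block with 3% BSA.
5. Add phospho-Pol II and PGL-1 antibodies from different hosts overnight at 4°C.
6. Wash, add secondaries and DAPI for two hours, wash and mount.

Practice on N2 first, including a no-primary control. Image with identical settings, scoring only larvae with stained somatic nuclei. If most are blank, flatten them more.

If you switch to SDS-DTT and pronase, stop each tube when fragments and single cells start increasing. Strains can need roughly 7 to 30 minutes, and an underdigested one can mimic lost phosphorylation.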